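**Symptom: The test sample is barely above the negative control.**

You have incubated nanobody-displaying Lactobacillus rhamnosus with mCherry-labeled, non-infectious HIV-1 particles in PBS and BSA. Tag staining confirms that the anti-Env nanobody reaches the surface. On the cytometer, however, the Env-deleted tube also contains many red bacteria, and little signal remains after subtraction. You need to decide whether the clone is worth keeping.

**Cause.** This pattern can arise because budding particles take producer-cell glycoproteins with them, and these probably attach to bacterial lectins. BSA does not occupy sugar-binding sites. Env-deleted particles can be the stickier of the two stocks, making a working clone look weak.

**Remedy.**

1. Dissolve methyl-α-D-mannopyranoside at 9.7 mg/mL (50 mM) in PBS with 2% BSA. Expect it to leave roughly a fifth of the Env-deleted background while sparing capture.
2. Equalize the stocks by p24 and test each on display and empty-vector bacteria, using 3 × 10⁷ washed cells per tube. Prepare a parallel set without sugar.
3. Bind for 4–5 hours at 4°C, wash, fix in 4% formaldehyde and acquire.
4. Judge the clone by how far it exceeds empty vector with Env-bearing particles in sugar, and show all four readings.

**If it persists.** Titrate the sugar. Experience with this remedy is narrow, and your strain may need another competitor. Leave it out if the nanobody recognizes mannose or natural adhesion is part of your question.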